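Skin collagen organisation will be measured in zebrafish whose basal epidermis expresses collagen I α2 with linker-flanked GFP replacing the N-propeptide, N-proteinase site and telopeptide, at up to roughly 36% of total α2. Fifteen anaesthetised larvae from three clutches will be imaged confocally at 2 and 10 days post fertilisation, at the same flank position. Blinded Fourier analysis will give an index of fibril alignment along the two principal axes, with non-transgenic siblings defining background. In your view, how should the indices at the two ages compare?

The construct deserves a look, because GFP stays on the molecule and the missing telopeptide normally contributes to cross-linking. To change this comparison, however, it would have to prevent or reverse the development of fibril orientation. Collagen I trimers assemble from their C-terminal ends, which are intact, and each contains only one α2 chain. At most roughly a third of molecules therefore carry a tag, and even those retain two normal partner chains. Subtle effects on fibril diameter or strength are possible, but loss of the tissue-scale pattern is unlikely, and the same construct is present at both ages.

At 2 days, the basal epidermis has only recently begun depositing collagen, which is sparse and loosely organised. Over the following week, it builds up into an orthogonal, plywood-like array beneath the epidermis. Fourier analysis along two axes suits that change, and the matched position, blinding and three clutches make the comparison sound.

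The alignment index should be clearly higher at 10 days than at 2 days, reflecting normal maturation of the skin's collagen lattice.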